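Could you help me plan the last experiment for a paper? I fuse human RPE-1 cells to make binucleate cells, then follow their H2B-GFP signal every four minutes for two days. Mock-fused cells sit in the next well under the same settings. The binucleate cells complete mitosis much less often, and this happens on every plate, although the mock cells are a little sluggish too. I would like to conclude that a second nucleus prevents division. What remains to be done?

First find out whether they divide when nobody films them. Fusion may make cells more vulnerable to imaging, which shared settings cannot cancel, and your sluggish controls hint at stress.

Plate both populations in duplicate. Film one plate and leave the other in the incubator. Fix them together and score division identically, for example by counting the progeny of isolated cells. Calculate mock minus fused proportions dividing on each plate. Credit fusion alone with the gap on the unfilmed plate. If that gap is near zero with a tight confidence interval, the failure depends on imaging.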